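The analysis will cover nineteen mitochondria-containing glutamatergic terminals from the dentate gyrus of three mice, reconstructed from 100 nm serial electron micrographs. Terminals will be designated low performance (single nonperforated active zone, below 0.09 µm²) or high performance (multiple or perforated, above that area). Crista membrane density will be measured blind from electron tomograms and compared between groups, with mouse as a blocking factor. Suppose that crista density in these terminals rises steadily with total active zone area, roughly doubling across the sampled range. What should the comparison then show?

The expected contrast depends on how far apart the groups lie along the size range. If crista density runs from 1 to 2 in relative units, with terminals spread evenly and the cutoff near the middle, the group means will be roughly 1.25 and 1.75, a 40% difference. Clustering near the cutoff would narrow this gap.

One concern is that splitting at 0.09 µm² could manufacture a difference. Here, however, density rises steadily with area, so any cutoff leaving reasonable numbers on both sides puts the denser mitochondria in the larger group. The cutoff affects the size and precision of the contrast, but not its direction.

Section thickness could also blur the assignment. A circular active zone of 0.09 µm² is about 340 nm across and spans only three or four sections, so area errors of roughly 15–25% are plausible. These affect mainly borderline terminals, whose densities are intermediate anyway, and would shrink the contrast only slightly. For scale, an assumed within-group standard deviation of 0.25–0.3, with nine or ten terminals per group, gives a standard error near 0.13 against a difference of 0.5.

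The comparison should therefore show higher crista membrane density in the high performance terminals, by roughly 30–50%, rather than the full doubling between the extremes. It should probably be detectable, provided both classes occur within each mouse. Plotting density against total active zone area will show the continuous relationship that the two groups summarize.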